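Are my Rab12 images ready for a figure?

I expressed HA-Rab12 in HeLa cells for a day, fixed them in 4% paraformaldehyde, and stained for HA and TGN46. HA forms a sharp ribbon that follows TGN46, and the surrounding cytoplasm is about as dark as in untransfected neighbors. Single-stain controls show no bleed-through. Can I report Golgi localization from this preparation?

Yes, you can keep your protocol and report it.

Direct fixation causes trouble when overexpressed Rab12 builds up a large cytosolic pool. The fixative locks that protein in place, and its glow conceals the Golgi regardless of which terminus carries the tag. In that case, you would treat unfixed cells briefly with cold digitonin and rinse away the cytosol before fixing. That treatment has a mixed record across labs and needs checking against an unextracted coverslip.

Your cytoplasm, however, is already near background, and the ribbon is plainly resolved. There is no haze to remove, so extraction would only risk detaching cells or stripping loosely bound protein.

Collect representative fields from independent transfections, keeping the exposure below saturation. Show each channel separately and merged, with untransfected cells imaged at identical settings. Then state that overexpressed HA-Rab12 colocalizes with TGN46 in fixed HeLa cells. Avoid claiming that the Golgi is its only location or that the images give the membrane-bound fraction in living cells.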